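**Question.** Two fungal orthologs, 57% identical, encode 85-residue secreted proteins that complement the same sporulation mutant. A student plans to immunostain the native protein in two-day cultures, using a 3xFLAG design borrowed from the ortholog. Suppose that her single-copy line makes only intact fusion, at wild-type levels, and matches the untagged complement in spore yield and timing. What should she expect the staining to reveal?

**Model answer.** A tag design has crossed from one small protein to another. Extra charge and bulk can block contacts differently in each, so a tag harmless to one ortholog can inactivate the other, even when delivery is normal.

Such damage would appear as deficient rescue. This exact fusion, however, rescues quantitatively, with neither overexpression nor a cleaved, untagged product to account for it. Its validity no longer rests on the ortholog.

She should therefore expect to see the distribution of a functional protein. No redesign or surrogate is needed, and she can stain as planned, with the usual untagged control for background.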